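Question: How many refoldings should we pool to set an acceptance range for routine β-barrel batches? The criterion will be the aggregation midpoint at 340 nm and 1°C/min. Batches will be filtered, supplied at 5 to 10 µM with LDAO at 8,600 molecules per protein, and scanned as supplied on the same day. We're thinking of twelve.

Best answer: First ask whether these are replicates. You fix a quotient while letting both its terms wander, and if they affect the reading unequally, that adds systematic variation which repetition won't remove.

Your LDAO will span 1% to 2%. On evidence from a single barrel, expect the richer batches to aggregate later, apparently because detergent's protection outweighs the extra protein. Your range would be inflated, and a poor but concentrated batch might pass.

A constant ratio won't put batches on one scale. Run a fivefold protein series at 1% LDAO and an eightfold series at your ratio, as the midpoint can fall along one and rise along the other. Use them to choose a single test composition, probably 5 µM in 1%. Bring every batch to it, and let the scatter that remains decide whether twelve is enough.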